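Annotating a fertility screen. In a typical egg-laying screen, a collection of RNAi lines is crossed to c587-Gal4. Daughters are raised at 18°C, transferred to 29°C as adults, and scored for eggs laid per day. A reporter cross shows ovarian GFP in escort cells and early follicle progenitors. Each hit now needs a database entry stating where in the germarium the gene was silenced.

Enter "escort cells, early follicle cells and probably cap cells, pending staining." Hairpins can work where Gal4 yields no visible GFP, and raising c587 flies at 18°C does not reliably spare cap cells. Copying the reporter pattern would thus omit a possible source of the fertility defect. This expectation rests on limited qualitative evidence, and weak hairpins or long-lived proteins may be exceptions. For each priority hit, stain the target under the screen's temperature schedule, identify cap cells independently of Gal4, and compare them with cap cells in controls.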